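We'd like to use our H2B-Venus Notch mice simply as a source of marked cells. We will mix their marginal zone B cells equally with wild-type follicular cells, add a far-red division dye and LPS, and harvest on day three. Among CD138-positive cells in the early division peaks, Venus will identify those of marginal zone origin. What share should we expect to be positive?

Your tag has to be present in all the founders and remain visible through the conversion you are scoring. When a marker's abundance is tied to cell state, the cells that convert can drop out of their own group and be counted in the other. Here, every marginal zone descendant below your Venus gate becomes a follicular descendant on paper. Expect the positive share to understate the marginal zone contribution, by an amount you would have to measure.

Restricting analysis to early peaks won't rescue this, because dilution is not all that determines H2B-Venus in B cells. At a given division number, the more differentiated cells are more frequently reporter-low, although accelerated removal remains only a possible explanation. Moreover, about half of marginal zone cells are dim when isolated, despite strong expression of the Notch target Hes1. Those appear especially ready to become plasmablasts, so you may miss the best contributors.

Assign origin with CD45.1 and CD45.2 instead. Record the marginal zone Venus histogram before mixing, and at harvest bin that donor's cells by CD138 within one division peak. The Venus-negative fraction in each bin should show how many the fluorescent tag would have misassigned.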